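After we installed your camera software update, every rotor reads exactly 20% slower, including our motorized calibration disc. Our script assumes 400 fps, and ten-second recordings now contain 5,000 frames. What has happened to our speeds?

Your rotors haven't slowed down. The camera is now recording at 500 fps (5,000 frames in ten seconds), while your script still assumes 400. It therefore treats each ten-second recording as lasting 12.5 seconds and reports 80% of the true speed, which is exactly the drop you see, calibration disc included.

Multiply the affected speeds by 1.25, or rerun the analysis at 500 fps. Any durations calculated from frame counts, such as dwell times, need multiplying by 0.8. Rerunning is better if you use speed cutoffs, and any smoothing windows or pause thresholds defined in frames will need rescaling. Recordings from before the update need no correction.

Have the script read the frame rate from each file's timestamps or metadata from now on, and confirm that the disc returns to its set speed. Check exposure and gain too, in case the update reset those as well.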